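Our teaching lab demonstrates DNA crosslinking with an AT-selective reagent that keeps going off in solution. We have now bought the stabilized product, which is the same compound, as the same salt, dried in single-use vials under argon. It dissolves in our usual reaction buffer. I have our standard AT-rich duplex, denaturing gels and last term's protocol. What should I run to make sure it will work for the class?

A routine activity check on your standard duplex is enough. Stabilization can change sequence preference, and may even reverse it, when it removes a group that holds the molecule at its usual site and keeps it away from others. Your supplier has changed only the storage format. The molecule reaching the DNA is identical, so there is no reason to order a new sequence panel.

Dissolve a vial just before use. Prepare an untreated control and a short dilution series around last term's concentration, keeping the DNA amount, pH, temperature and incubation time as before. Run the samples on a denaturing gel and subtract the background from each band. The crosslinked fraction is the crosslinked signal divided by the total of the crosslinked and uncrosslinked signals.

Pick a concentration at which students can easily see both bands, then repeat it with a second vial. If the yield is low, check dissolution, handling and concentration. On the day, open the vials as needed, because the dissolved reagent will decay as quickly as ever.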